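When you use a lipid dye to size individual lipid nanoparticles or normalize their cargo signal, it is natural to assume that a labelled phospholipid joins DSPC in the shell and reports surface area. However, Rhod-DOPE premixed at 0.06 mol% into DLin-MC3-DMA (MC3) mRNA particles formed at pH 3.0 reports volume. Its fluorescence scales roughly with radius cubed, as does that of Cy5-mRNA, so the cargo-to-rhodamine ratio is nearly independent of size. The surface assumption wrongly predicts that this ratio doubles when radius doubles, and it makes a twofold radius difference look nearly threefold when sizing by brightness.

The dye is probably spread through the particle interior. Its negative charge may draw it inside with protonated MC3 during acidic mixing, as happens to mRNA, but this isn't established, and the unsaturated DOPE anchor might simply dissolve in the core. Don't predict another dye's location from its charge alone.

To report area, replace half of a formulation's 0.7 mol% DMPE-PEG with 0.35 mol% Atto-488-DMPE-PEG, whose fluorescence scales roughly with radius squared. The usual surface assumption works for this label, and it is also the place to start in similar formulations, keeping total PEG-lipid unchanged. Use premixed Rhod-DOPE to normalize cargo per unit volume, and take relative radius from the cube root of its brightness. Rhodamine alone doesn't show that a particle is loaded: up to about a tenth of particles, across all sizes, have very little cargo signal and only somewhat less rhodamine.

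Both scalings hold in MC3 particles with 4.65 mol% DSPC and 0.7 mol% DMPE-PEG, and volume scaling also holds with 10 mol% DSPC and 0.25 mol% DMPE-PEG, at typical radii around 70–80 nm. Don't assume either scaling for other ionizable lipids, cargoes, dyes, dye loadings or mixing conditions, for labelling after formulation, for much smaller or PEG-rich particles, or for radii above 115 nm. The dye DiI-C18 may report area, though that is less certain.

To check your own particles, correct for bleed-through and any evanescent decay, set aside cargo-poor particles, and plot log dye intensity against log cargo intensity. With uniform loading, a volume label gives a slope near 1 and a surface label gives about 2/3. If you need an independent radius, scattering from tethered particles across a 0–30% w/v iodixanol series works, normalized to silica beads of 75 nm radius and fitted with a Rayleigh–Gans–Debye model.

In these MC3 mRNA particles, treat premixed Rhod-DOPE as a volume label, and use the labelled PEG-lipid when you need area.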